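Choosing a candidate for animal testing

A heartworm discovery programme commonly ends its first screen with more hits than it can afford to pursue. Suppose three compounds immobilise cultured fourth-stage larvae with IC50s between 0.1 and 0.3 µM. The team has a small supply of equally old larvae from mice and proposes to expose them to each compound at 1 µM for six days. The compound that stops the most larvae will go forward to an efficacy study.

A ranking requires doses at which the compounds act, and at 1 µM all three may appear inert. Culture yields active but poorly developed larvae whose sensitivity can greatly overstate that of host-grown worms. For moxidectin, the gap is around two orders of magnitude. Few drugs have been examined, so each candidate's shift must be measured.

Give each compound a series at roughly 1, 10, 30, 100, 300 and 1,000 times its cultured IC50, stopping where it precipitates in complete medium. A 0.1 µM hit is thus tested up to a nominal 100 µM. Include a control containing the highest solvent level, and test cultured larvae in parallel, noting body length and completion of the moult.

Estimate potency from percentage immotile = bottom + (top − bottom) × C/(IC50 + C), where C is concentration. Compare candidates on the host-reared values, treating curves without plateaus as approximate and those never reaching 50% as lower bounds. Weak paralysis alone should not eliminate a compound, since moxidectin works in animals despite needing tens of micromolar in this assay.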